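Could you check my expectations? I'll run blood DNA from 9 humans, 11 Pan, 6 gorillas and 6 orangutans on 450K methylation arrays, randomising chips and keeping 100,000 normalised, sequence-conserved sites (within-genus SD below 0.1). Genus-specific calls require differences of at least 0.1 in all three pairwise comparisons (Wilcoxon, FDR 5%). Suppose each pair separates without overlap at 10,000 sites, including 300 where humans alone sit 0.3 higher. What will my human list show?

My first thought is that a rank test on small groups has a floor on its p-value, however large the difference, so I need to see whether that floor clears the FDR threshold. With complete separation, the exact two-sided Wilcoxon p-value for nine humans against six gorillas or six orangutans is 2/5,005, or about 0.0004. Against eleven Pan it is 2/167,960, or about 0.000012.

Assuming Benjamini-Hochberg correction, 10,000 completely separated sites among 100,000 put the cutoff at no less than 0.05 × 10,000/100,000, which is 0.005. All three human comparisons clear that more than tenfold. The floor would only become a threat if fewer than about 800 sites reached it in the nine-against-six comparisons. The 300 alone would be too few, but correction runs across all sites in each comparison before the lists are intersected, so they benefit from the other 9,700. Even the normal approximation, giving roughly 0.002 for nine against six, passes.

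Would a parametric model tell me something different? A shift of 0.3 with an SD below 0.1 exceeds three standard deviations, so it should recover essentially the same 300. The choice of test could move borderline sites, but these are far from the border, and their difference is also three times your effect-size cutoff.

So I expect your human list to contain all 300 sites, called as more methylated in humans. It will also include any other sites, in either direction, where humans differ significantly and by at least 0.1 from each of the other three genera. Your figures don't fix that additional number, because the 10,000 separated sites need not be the same ones in each pair.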